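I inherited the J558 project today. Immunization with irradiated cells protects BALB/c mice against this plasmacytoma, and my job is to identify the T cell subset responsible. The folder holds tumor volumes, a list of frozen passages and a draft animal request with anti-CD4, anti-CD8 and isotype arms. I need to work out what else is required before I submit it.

I will be reading tumor size as a measure of immunity, but the injected antibodies will reach the tumor too. Could they bind it? Being a plasma cell line doesn't settle that, since tumors can express markers from other lineages. If an antibody slowed J558 while removing protective T cells, I could mistake those cells for bystanders. Confirming depletion wouldn't warn me, and neither would the isotype arm.

So staining comes first. I'll thaw the passage intended for challenge and test both depleting clones, with viability dye, Fc block, isotypes and spleen cells to prove the stain works. Expression might switch on in vivo, so I also need tumor from untreated mice, with host lymphocytes excluded.

Next I'll compare each antibody with isotype in unimmunized mice. If anti-CD4 slows growth, regulatory T cell loss is a competing explanation. The same slowing in hosts without T cells would point toward direct action.

A positive stain means rewriting the request. I can't just deplete earlier, as antibody may still be circulating at challenge. I could knock out the target, then check that the line still grows, is still controlled by vaccination and has lost its direct response to antibody. I could instead transfer negatively selected T cells from immunized or control donors before challenge to test sufficiency, comparing transfers with and without the subset for necessity. Deficient hosts are possible but would alter priming. Any of these needs validating here.

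A negative stain lets me cross immunization or control with depletion or isotype. I'll start anti-CD8 on day −2, giving 100 µg on alternate days for two weeks and weekly thereafter, adjusted to measured depletion.

Protection will be control minus immunized mean log burden, and the subset's contribution will be protection with isotype minus protection with depletion. I need depleted controls well above the detection limit. That arithmetic can't reliably undo direct killing, so unless I've excluded it, unchanged or better protection gets reported as "role undetermined."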